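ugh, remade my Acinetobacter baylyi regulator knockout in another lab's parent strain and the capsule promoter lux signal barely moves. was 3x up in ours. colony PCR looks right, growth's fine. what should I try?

My best bet is a difference between the parents. ADP1 stocks diverge between labs, often through IS1236 insertions, and theirs may already have the promoter turned up or lack something needed to activate it. Next most likely are a reporter or assay difference, then a surviving copy of the regulator. It's also possible that your original knockout carries a second mutation.

I'd work through it in this order:

1. Run both parents and both knockouts together from fresh streaks, with three colonies each and any independent knockout clones you have. Use one batch of medium and compare lux/OD at matched OD across the curve. If their parent is already as bright as your knockout, it's probably derepressed. If both their strains are near background, suspect the reporter or missing activation.
2. Check that the reporter has the same sequence, location and orientation in both, or the same backbone if it's on a plasmid. Look for mucoidy or clumping too, which can distort OD.
3. Unless you've already done so, PCR with primers inside the deleted region, using the parent as a positive control. Junction PCR can look right despite a duplication or mixed colony. If the gene is still there, restreak twice on selection and retest, or pick another clone.
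4. Rebuild the knockout in both parents with the same PCR product, amplified from your original mutant with about 1 kb flanks, and test three clones each. Avoid genomic DNA, which can bring other mutations along. If only your background responds, the strain difference is real. If neither does, suspect your original mutant and see whether complementation restores its baseline.
5. If it tracks with the parent, sequence both, looking at the capsule locus and its regulators. Long reads help because ordinary SNP calling misses insertions. A broken capsule biosynthesis gene might change the promoter's response even with the known regulators intact, so check the strain records for one too. If either parent has one, compare the knockout's effect with that gene intact and broken in the same parent, and base conclusions about normal cells on the intact pair.

If lux remains ambiguous, use RT-qPCR on an early capsule gene in all four strains, since light output also depends on oxygen and metabolism.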